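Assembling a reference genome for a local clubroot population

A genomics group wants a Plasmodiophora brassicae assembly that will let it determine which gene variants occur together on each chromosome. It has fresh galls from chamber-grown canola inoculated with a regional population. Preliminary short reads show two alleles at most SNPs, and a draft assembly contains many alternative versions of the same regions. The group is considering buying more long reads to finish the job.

Raise an isolate from one washed, intact host cell before buying more reads. Deeper sequencing of the gall still samples several genotypes, which an assembler may splice together. Single spores rarely establish, but a cell's thousands of spores usually do, and their progeny are generally almost uniform.

Release cells from mature gall tissue with 1% cellulase and 0.5% pectolyase in protoplast buffer, using 90 minutes of gentle shaking in darkness at room temperature. Pick several, discarding clusters and leaking cells, and rinse until no stray spores are visible. Vortex each gently with small beads in 100 µL of water for about 12 minutes. Inoculate a separate pot of three six-day-old susceptible seedlings per cell, and harvest five weeks later.

Sequence purified parent and isolate spores to 40× or more. With a minimum depth of 10 and minor-allele frequency of 5%, divide mixed SNPs by all called SNPs. Assemble an isolate scoring about 1% or less. Call it nearly pure, since rare genotypes can escape detection and the method has been little replicated.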